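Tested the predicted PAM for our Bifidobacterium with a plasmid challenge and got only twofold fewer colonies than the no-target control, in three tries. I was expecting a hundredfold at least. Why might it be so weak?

Most likely the PAM is suboptimal or misplaced. In order, I'd check these:

1. The PAM belongs 5′ of the protospacer for type I and 3′ for type II, on the strand matching the crRNA. Confirm array orientation, then try variants. If your annotated spacers share several bases at one end, those are probably repeat sequence, which can displace the PAM. Trim them and redo the prediction and insert.
2. Your spacer may be poorly expressed, so use one near the leader.
3. The cas genes may be broken or barely expressed. Check for frameshifts and run RT-qPCR.
4. Survivors may be escapers or background. Restreak ten on selection and sequence their inserts. Intact targets suggest weak interference, while deletions suggest escape.

Next, test the leader-proximal spacer with your PAM and two alternatives, each placed on either side. Compare plasmid retention after overnight growth without selection too, which reveals slow interference. If all remain weak despite cas expression, screen a randomized PAM library.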